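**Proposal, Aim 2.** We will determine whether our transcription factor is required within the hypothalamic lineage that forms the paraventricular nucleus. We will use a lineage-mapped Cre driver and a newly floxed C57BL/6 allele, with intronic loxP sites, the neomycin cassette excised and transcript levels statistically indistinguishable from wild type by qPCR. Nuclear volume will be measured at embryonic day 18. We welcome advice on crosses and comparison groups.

**Review.** The manipulation is local, but the equipment for delivering it goes everywhere. Unless the controls carry that equipment in equal measure, anything it does will be ascribed to the manipulation. Immunologists meet this with vaccines: an empty vector can narrow the T-cell repertoire as much as one encoding an antigen, possibly through responses to the particles themselves.

Your vector, so to speak, is a pair of modified alleles. Were you to use only Cre;fl/+ controls, a recessive fault throughout the embryo could masquerade as a hypothalamic requirement, and account for the entire phenotype.

Nothing you list excludes this. Such an allele can yield no detectable protein without Cre. Defective RNA processing is a possible reason, and the frequency is unknown. Please intercross Cre-free heterozygotes first, compare the homozygote count with the expected 25%, and genotype embryos if weanlings are scarce. Then measure the nucleus in fl/+, Cre;fl/+, Cre-negative fl/fl and Cre;fl/fl embryos. Detect transcript and protein on adjacent sections at a stage before the structure could disappear. Make the localization claim conditional on a defect beyond any seen in Cre-negative homozygotes.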